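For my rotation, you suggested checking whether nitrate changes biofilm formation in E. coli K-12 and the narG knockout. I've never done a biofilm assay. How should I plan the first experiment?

Start with a small 96-well crystal violet pilot comparing the knockout and its exact parent, with and without nitrate. The first goal is a reproducible signal, since many K-12 strains make modest biofilms.

1. Streak both strains and grow three overnight LB cultures of each from separate colonies. Leave antibiotics out of the assay itself.
2. Dilute to an OD600 of 0.05 in LB containing either 10 mM potassium nitrate or 10 mM potassium chloride as the salt control.
3. Add 150 µL per well to untreated, flat-bottomed polystyrene plates, with four wells per culture and condition. Include sterile blanks for both media and fill the outer wells with water.
4. Incubate without shaking at 30°C, using separate plates for 24 and 48 hours. If we have an anaerobic jar, put a duplicate set in it, because NarG matters mainly when oxygen is scarce.
5. Read OD600, remove the liquid and rinse gently three times with 200 µL of water.
6. Stain with 175 µL of 0.1% crystal violet for 15 minutes, rinse until the water is clear, dry and photograph from the side and below. Score the ring at the liquid surface and the well bottom separately. The next step mixes their dye, so a heavy ring could hide a nitrate response on the oxygen-poor bottom.
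7. Dissolve the dye in 200 µL of 30% acetic acid for 15 minutes, transfer 125 µL to a fresh flat-bottomed plate and read at 570 to 595 nm.

Subtract the blanks, average the wells for each culture and plot growth beside staining. You're looking for a nitrate response that differs between strains and isn't simply explained by growth. Repeat on three separate days before drawing conclusions.

Save some spent medium for a Griess nitrite test to check that the parent is reducing nitrate. The knockout may still make some nitrite, because E. coli has two other nitrate reductases.

If staining barely exceeds the blanks, try salt-free LB at 26 to 28°C, which favors curli production. Washing causes most beginner scatter, so practice on a spare plate, and borrow a known biofilm former as a positive control.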